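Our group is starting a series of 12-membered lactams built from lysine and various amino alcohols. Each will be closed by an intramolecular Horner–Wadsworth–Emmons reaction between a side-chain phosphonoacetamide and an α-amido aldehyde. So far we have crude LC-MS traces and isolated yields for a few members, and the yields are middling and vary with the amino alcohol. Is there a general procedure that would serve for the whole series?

How well these chains close depends on whether an amide is alkylated, and above all on which one. With both left as NH, expect often to lose half or more. With 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, most of the material generally cyclizes for alkyl and benzylic side chains.

Alkylating the middle amide seems the obvious way to bring the ends together. However, that puts Dmb beside the aldehyde and can leave you with no macrocycle, probably through steric obstruction. Install it on the side-chain amine at the outset:

1. React Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C, and collect the solid.
2. Introduce the phosphonate with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane.
3. Join the amino alcohol with PyAOP and DIPEA, leaving its hydroxyl free.
4. Treat with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes. Wash with thiosulfate and bicarbonate.
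5. Over two hours, add the crude aldehyde to Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, finishing at about 5 mM. Stir overnight at room temperature.
6. Confirm the E-alkene by its roughly 15 Hz coupling, and exclude dimer by mass spectrometry.
7. Cleave Dmb and Cbz in 9:1 TFA/thioanisole at 50 °C for four hours. Aqueous TFA with triisopropylsilane leaves a stubborn trace N-benzyl impurity.

Prefer Cbz to Boc, which closes less well, and do not substitute methyl for Dmb, since it helps little. Attach acid-sensitive side chains after deprotection. Work in solution if you can, because dimerization competes on resin.

Direct evidence on the two placements is limited. For another ring size or closure reaction, begin with the amide remote from the electrophile, and check it on a small scale against the other placement and an unsubstituted control.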